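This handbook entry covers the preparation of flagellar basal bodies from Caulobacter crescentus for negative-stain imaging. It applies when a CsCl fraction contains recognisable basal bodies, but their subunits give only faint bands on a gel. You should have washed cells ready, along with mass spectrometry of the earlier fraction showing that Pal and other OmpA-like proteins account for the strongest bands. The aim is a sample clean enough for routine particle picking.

Standard protocols give lysozyme to intact cells, which can apparently leave peptidoglycan fragments that tether these proteins into copurifying particles.

1. Lyse in 1% dodecyl maltoside first to expose the wall.
2. Clarify, then pellet at 140,000 × g for 40 minutes to concentrate it.
3. Resuspend in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA. Incubate for 15 minutes at 37 °C to cut the tethers.
4. Pellet again, because freed proteins stay in the supernatant.

Evidence is limited, so compare both orders on a split sample.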